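A splicing reporter is meant to reveal whether a short sequence changes where RNA is cut and joined. I read that the published neutral insert used for comparison can contain an overlooked suppressing motif. Real suppressors then look ordinary, however closely the replicates agree.

Red cell lysis assays have a similar weakness. Buffer alone lets some cells burst, whereas added protein can shield them, probably by coating membranes and plastic. Subtracting the buffer value can erase a protein's real damage. In each case, the supposed zero contains some of the outcome being sought.

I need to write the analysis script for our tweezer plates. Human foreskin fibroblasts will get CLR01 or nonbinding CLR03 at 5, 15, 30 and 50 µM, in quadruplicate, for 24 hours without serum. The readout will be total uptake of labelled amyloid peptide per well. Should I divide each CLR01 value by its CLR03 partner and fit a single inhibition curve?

My denominator would be a treated sample too, and whatever it loses gets credited against the inhibition. CLR03 corresponds to the insert and the buffer, with loss of healthy cells as its hidden contribution. My curve could flatten or turn upward at the top, and I would underrate CLR01.

Unlike the insert, though, this control can be rescued by using less. Under my conditions, CLR03 reduces MTT viability above approximately 16.7 µM, while CLR01 leaves it intact through 50 µM. That figure has little data behind it, so I'll titrate both, count nuclei, and set separate limits at 90% of vehicle. I'll also add vehicle wells to every plate. The script will fit CLR01 relative to vehicle, and use CLR03 only at tolerated matched doses, presumably 5 and 15 µM. Any effect confined to higher doses gets labelled "cavity dependence untested".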